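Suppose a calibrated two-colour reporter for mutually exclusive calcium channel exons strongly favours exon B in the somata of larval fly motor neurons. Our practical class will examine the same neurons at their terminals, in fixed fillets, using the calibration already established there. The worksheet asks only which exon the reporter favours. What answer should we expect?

You are carrying an expectation from one part of a cell to another, and a reporter's proportions can change between sites even when its products diffuse freely. With these reporters, terminals exaggerate the preference seen in somata, for no known reason. That misleads anyone who compares the strength of the preference across compartments, and it is why quantitative work uses matched compartments and swapped colours.

It may well happen in your fillets. But your worksheet asks only for the winner, and the shift favours the exon that is already ahead. A wider lead for B is still a lead for B.

Expect exon B. Have the students image the terminals at the usual settings, apply the existing calibration and write down the favoured exon. They need no somatic images or additional crosses to answer that question.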